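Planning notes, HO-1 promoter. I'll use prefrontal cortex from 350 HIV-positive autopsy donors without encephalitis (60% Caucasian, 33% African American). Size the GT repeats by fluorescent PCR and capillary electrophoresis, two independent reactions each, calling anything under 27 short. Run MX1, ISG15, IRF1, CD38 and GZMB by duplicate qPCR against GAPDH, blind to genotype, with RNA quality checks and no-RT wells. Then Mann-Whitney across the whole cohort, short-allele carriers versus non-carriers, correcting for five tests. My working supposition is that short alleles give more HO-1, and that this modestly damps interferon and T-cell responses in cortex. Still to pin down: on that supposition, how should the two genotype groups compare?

If short alleles raise HO-1 and that damps inflammation, carriers should have less of the interferon-response transcripts MX1, ISG15 and IRF1, and less of the immune activation and cytotoxic markers CD38 and GZMB. I need to ask whether anything could hide or reverse that.

My first concern is pooling ancestries, since repeat distributions differ and very long alleles are commoner with African ancestry. The bias is approximately the difference in ancestry composition between my genotype groups multiplied by the ancestry difference in expression. Short alleles are common in both populations, and my cutoff groups medium and long alleles together. If carrier rates differ by roughly 10 to 15 percentage points, the groups' composition differs by a similar amount. Even a sizeable expression gap of half a standard deviation would then contribute only about 0.05 to 0.08 standard deviations. Cancelling a real effect of around 0.3 would need a much larger gap across these markers, which I have no reason to expect. I'd confirm the direction within each population, but I doubt pooling changes it.

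My second concern is scatter from viral load, treatment and terminal illness. These are unlikely to sort strongly by genotype, so they mainly cost sensitivity. With reasonably balanced groups totalling 350 and a threshold near 0.01, I have roughly 80% power for a shift of 0.4 standard deviations, and about even odds at 0.3.

On my supposition, then, short-allele carriers should show modestly lower expression of all five markers, with heavily overlapping distributions. With GAPDH as the reference, that means slightly higher ΔCt values. Some comparisons may miss corrected significance, particularly for a scarce transcript such as GZMB. The pattern would support the proposed association, though it would not by itself show that HO-1 mediates it.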